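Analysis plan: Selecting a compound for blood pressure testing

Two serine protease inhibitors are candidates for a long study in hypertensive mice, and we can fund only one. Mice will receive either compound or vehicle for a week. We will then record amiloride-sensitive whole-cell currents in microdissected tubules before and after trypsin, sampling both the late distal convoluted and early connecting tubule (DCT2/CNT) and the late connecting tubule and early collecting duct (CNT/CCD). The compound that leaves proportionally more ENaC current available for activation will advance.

The ranking will use a fixed-time response corrected for drift. CNT/CCD current increases without trypsin, so a compound that merely altered this run-up could win on raw ratios. Plateau readings would add further error, because the trypsin response usually tops out within 3–5 minutes and then decays.

**Preparation.** Pilot recordings will confirm complete amiloride washout and locate the peak. Our schedule derives from one laboratory and has not been tested against plateau readings. Any change in reading time will apply to all arms and be made before data collection. Every trypsin-free bath solution will contain 2 µg/ml soybean trypsin inhibitor to prevent premature activation.

**Recording.** We will alternate washout and reapplication of 4 µM amiloride on a continuous two-minute cycle. Each cycle yields ΔI, the current immediately before reapplication minus the blocked current. Baselines will fall at −3 and −1 minutes. At zero, both solutions will change to ones containing 20 µg/ml trypsin. The primary reading will be at +3 minutes regardless of response size, and cycling will continue to +7 minutes.

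**Controls.** Separate cells from every segment and dosing arm will receive a mock exchange on that schedule. The vehicle arm needs its own mock cells too.

**Endpoint.** For every cell, R = ΔI(+3)/ΔI(−1). The corrected effect is a trypsin-treated cell's R minus the mean R of its matching mock cells.

**Checks.** Overlaid time courses should show rapid activation separating from slow run-up. We will also tabulate absolute currents, since low baselines destabilize ratios. Segments will be analyzed separately because DCT2/CNT baselines are normally several times larger. A weak response in vehicle-dosed mice will not by itself count as assay failure.

**Decision.** We will advance the compound whose corrected effect most exceeds vehicle in CNT/CCD, our primary segment, allowing for the clustering of cells within mice. This ranks trypsin-activatable current and does not estimate the percentage of incompletely cleaved channels.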